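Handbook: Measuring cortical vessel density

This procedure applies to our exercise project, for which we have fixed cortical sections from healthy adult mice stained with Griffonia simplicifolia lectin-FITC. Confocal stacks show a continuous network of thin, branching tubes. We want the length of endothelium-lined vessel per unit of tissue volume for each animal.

These images arise because the lectin binds sugars on mouse brain endothelium. In rat brain arterioles dissociated with Liberase TM and trypsin, it can label smooth muscle instead, although findings differ among labs and such digests need a CD31 co-stain to check. Our samples are mouse sections, so the usual reading applies.

1. Trace the lectin-positive tubes as endothelium, since the stain outlines the vessel lining.
2. Divide their total length by the imaged volume to allow for differing stack sizes.
3. Average fields within each mouse, because animals are the independent replicates.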